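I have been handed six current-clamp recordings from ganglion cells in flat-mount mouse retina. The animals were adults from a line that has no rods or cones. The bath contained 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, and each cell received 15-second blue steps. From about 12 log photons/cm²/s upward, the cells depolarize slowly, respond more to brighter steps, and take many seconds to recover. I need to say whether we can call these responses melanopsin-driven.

A hasty report could wrongly question these recordings because the bath lacked ACET. That concern belongs to retina with working photoreceptors. There, 40 μM DNQX can leave some cone input to OFF bipolar cells intact, probably through GluK1 kainate receptors. Ganglion cells may then hyperpolarize throughout a step and burst at offset, even when population spiking looks blocked. Labs differ on this, so anyone using such tissue should compare voltage before and after adding this GluK1 antagonist at 1 μM.

These mice, however, have no rods or cones. Light cannot change glutamate release from photoreceptors that are absent, so any unblocked kainate receptors have no cone signal to pass on. I have no reason to request new recordings.

I will measure each response against its baseline as usual and plot amplitude against intensity. The high threshold, gradual rise, growth with brightness and lingering decay all fit melanopsin, and I will report the responses as melanopsin-driven. Whether they are intrinsic or relayed through gap junctions is a question for melanopsin staining and tracer coupling.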